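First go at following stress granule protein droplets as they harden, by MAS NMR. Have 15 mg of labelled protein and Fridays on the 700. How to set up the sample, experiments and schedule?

I'd follow one rotor with interleaved INEPT for mobile segments and CP for rigid ones, assuming uniform carbon-13 and nitrogen-15 labelling.

1. Find conditions that harden unlabelled protein over weeks.
2. Form droplets on Friday morning and spin about 6 mg of protein into a 3.2 mm rotor with sealing inserts. Reserve the rest for a repeat and microscopy.
3. Spin at 10 to 11 kHz, calibrating sample temperature to 25 °C.
4. Cycle carbon INEPT, 1 ms CP and fully relaxed direct excitation all day, starting with 256 scans each. Solid can appear within hours.
5. Repeat weekly for eight weeks, even if CP plateaus, storing at 25 °C. Add a 50 ms DARR once CP is strong.

Analyse CP and INEPT separately, since INEPT can rise despite hardening if the remaining liquid protein tumbles faster. This varies between systems, so check for narrowing lines and longer T2.

Keep settings fixed, normalise to direct excitation, and weigh the rotor weekly, since drying mimics hardening. If it hardens within days, start the repeat midweek to fill the gap.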